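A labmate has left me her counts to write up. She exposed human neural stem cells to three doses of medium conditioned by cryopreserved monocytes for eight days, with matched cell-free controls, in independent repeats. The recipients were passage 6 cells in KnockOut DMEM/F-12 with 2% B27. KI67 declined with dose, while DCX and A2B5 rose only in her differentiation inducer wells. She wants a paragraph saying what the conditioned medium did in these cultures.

Flat markers alongside falling KI67 would worry me in Neurobasal/B27, which can mask differentiation, or after long passaging, which can remove the glial response. Her cells were already at passage 6 in KnockOut DMEM/F-12 with B27, and the inducer confirms that both markers could rise. I have no reason to repeat the assay for this write-up. I will compare each dose with its control as usual, accounting for experiment, and give confidence intervals. The paragraph will report reduced proliferation with no detectable increase in early differentiation markers under these conditions.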